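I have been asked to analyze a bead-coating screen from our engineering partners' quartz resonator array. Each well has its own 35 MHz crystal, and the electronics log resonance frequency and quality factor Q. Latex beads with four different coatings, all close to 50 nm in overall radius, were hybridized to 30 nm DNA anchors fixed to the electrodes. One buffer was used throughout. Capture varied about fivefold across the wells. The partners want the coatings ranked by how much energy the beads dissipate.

The standard treatment would be to convert Q to dissipation, plot ΔD/|Δf| against |Δf| and extend a line to zero, but here that intercept would depend on how much each well captured. These beads stand off the surface, where they interact through the liquid even at very low coverage. Frequency shift is proportional to coverage, while dissipation follows approximately its 0.85 power. The ratio thus keeps rising toward the origin, and fivefold lower capture inflates it by nearly 30%. Different electronics do not change that physics, so I need the power-law prefactor.

1. I will convert every reading using D = 1/Q and apply one frequency convention to all wells.
2. I will subtract each well's D and frequency from just before bead binding, since a leftover offset would distort the exponent.
3. I will retain data from where both shifts clearly exceed noise and drift until capture levels off, grouping them into bins so the long final stretch cannot dominate.
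4. I will regress ln ΔD on ln |Δf| well by well, looking for straight lines with slopes near 0.85. I have no evidence yet for this particular array, so I cannot skip this check.
5. I will fix one exponent β across the array, choosing 0.85 unless the wells favor another common value. Each well then gets a = exp[mean(ln ΔD − β ln |Δf|)].
6. I will make sure ΔD/|Δf|^β shows no trend with loading, and repeat the calculation within the span that every well covers. If no common exponent works, I will rank by ΔD at one |Δf| inside that span.
7. I will send the ranking by a, stating β and the range, with ΔD in units of 10⁻⁶ and Δf in Hz.

My cover note should explain that a is a comparative index, which will change if they alter bead size, anchor length or buffer.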